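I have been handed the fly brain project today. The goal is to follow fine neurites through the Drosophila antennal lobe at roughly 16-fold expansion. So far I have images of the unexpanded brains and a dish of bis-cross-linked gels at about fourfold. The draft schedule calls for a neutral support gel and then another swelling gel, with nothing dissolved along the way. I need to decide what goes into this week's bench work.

These images will come from three nested networks, each polymerized inside the last. Half-reacted bis leaves attached vinyl groups, so casting directly could stitch my networks together and restrict swelling. Rinsing cannot remove them. After both the first gel and the support gel, I will consume them with 0.2% ammonium persulfate and 0.2% TEMED in monomer-free water, rocking for 2.5 hours at 37 °C, then wash out the initiator. The gain is not well established, so I will compare distortion and neurite continuity against untreated brains.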